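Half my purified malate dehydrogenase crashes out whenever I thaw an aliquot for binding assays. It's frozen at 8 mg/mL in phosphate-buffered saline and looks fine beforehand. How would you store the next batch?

I'd move it out of PBS, add glycerol and flash-freeze it. Sodium phosphate can drop by as much as three pH units during freezing as the dibasic salt crystallizes, and malate dehydrogenase tolerates that badly, especially without a cryoprotectant.

For the next batch:

- Exchange into 25 mM HEPES, pH 7.5, with 150 mM NaCl, 10% glycerol and 0.5 mM TCEP.
- Freeze at 2 to 5 mg/mL, unless your assays need it more concentrated.
- Spin out any aggregates, then freeze single-use aliquots of 20 to 50 µL in thin-walled tubes in liquid nitrogen. Store at −80 °C.
- Thaw quickly in room-temperature water, mix gently and move to ice as soon as it melts.
- Spin for 10 minutes at about 16,000 g in the cold and remeasure the concentration before use.

If glycerol interferes with your assay, desalt after thawing or use 5 to 10% sucrose or trehalose instead. Match any additive in the ligand and running buffers, particularly for ITC or SPR. If you'd rather avoid ice altogether, 50% glycerol at −20 °C usually works well. An ammonium sulfate suspension at about 3 M and 4 °C is also a standard way to keep this enzyme, though it needs desalting before use.

Before committing the whole prep, freeze and thaw small samples in PBS, the new buffer and the sugar version, keeping the rest on ice. Compare soluble protein and specific activity with an unfrozen sample, following NADH oxidation at 340 nm with fresh oxaloacetate. Aim for at least 90% recovery. If it still precipitates, try 20% glycerol at 1 to 2 mg/mL, and check that the pH is about a unit away from your protein's pI.

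The supernatant from your existing aliquots may still be usable, but check its specific activity and size-exclusion profile first, since soluble inactive protein will distort binding stoichiometry.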